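A yeast geneticist would naturally assume that a fluorescent tag is either harmless or damaging. Yet tagging the cell-wall enzyme Bgs1 partly rescues fission yeast whose division ring is poorly anchored, possibly by making the enzyme more stable or active. An addition can thus improve a readout, and its influence may show under only one condition.

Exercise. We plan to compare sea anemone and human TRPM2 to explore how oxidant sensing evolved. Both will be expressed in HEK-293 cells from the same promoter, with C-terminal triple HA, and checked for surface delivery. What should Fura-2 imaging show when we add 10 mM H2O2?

Solution. One modification is being shared across different backgrounds, where it can disturb different interactions and so fail to cancel. The HA repeats match the yeast tag, and the two species match the normal and mutant cells.

The directions are particular to these channels. Both end in a NUDT9H domain, which the tag probably perturbs. The anemone's appears to destroy the activator ADP-ribose, and the tagged channel gains a peroxide response that it naturally lacks. The human channel needs its domain for gating. Expect the species difference to come out backwards.

Although it reaches the surface, triple-tagged human TRPM2 hardly responds to peroxide and carries much less ADP-ribose current. Shorten both tags to one HA and an immediate stop codon. This largely restores human function and reduces the anemone's false response. Test both stimuli, with each species' untagged channel alongside.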